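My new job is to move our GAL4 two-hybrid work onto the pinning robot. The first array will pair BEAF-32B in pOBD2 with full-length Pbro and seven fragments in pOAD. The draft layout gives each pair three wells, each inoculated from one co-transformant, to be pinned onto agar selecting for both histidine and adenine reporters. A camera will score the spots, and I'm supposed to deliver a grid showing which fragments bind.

What does each spot actually sample? It comes from one colony, however often the robot pins it. BEAF-32B with Pbro turns on the reporters in only 5–10% of colonies, and even a strongly binding fragment reaches only about 20%. Three wells would all be blank with probability (1 − p)^3, which is 73% at p = 0.10 and still about half at 0.20. My grid would be full of false negatives.

I could put many colonies into each well, but then I couldn't tell what share had responded. I need more wells, with one founder apiece.

First, I'll select co-transformants without tryptophan and leucine and fill a 96-well plate with separate colonies of the full-length pair. Each of the two empty-vector controls gets its own full plate.

Next, I'll pin onto the same medium, to verify transfer, and onto medium that also lacks histidine and adenine and contains X-α-Gal. The camera must require both growth and blue colour, and must keep isolated positives that it might otherwise discard as outliers.

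Then I'll compare the pair with each control by Fisher's exact test. A slight excess that misses significance means picking another plate of each.

Once I see a minority above background, I'll try the same count for all seven fragments, with 96 colonies each and matching controls. Rare positives will need a second transformation and a pull-down with bacterially expressed proteins.

I won't turn the percentages into binding strengths. If responders are simply the colonies making the most fusion protein, a higher count could reflect expression alone. An empty plate will be entered as "not detected", with a 95% upper bound near 3/96, or 3%.

I'm replacing the three-well layout with one plate per pair, and the grid will show responders over colonies tested.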